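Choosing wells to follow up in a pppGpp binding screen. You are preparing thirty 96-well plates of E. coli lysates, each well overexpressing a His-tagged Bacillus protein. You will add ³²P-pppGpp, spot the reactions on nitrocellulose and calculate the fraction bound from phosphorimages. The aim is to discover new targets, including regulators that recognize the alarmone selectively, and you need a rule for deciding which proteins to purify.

Possible problem: If competition is reserved for hits, a genuine binder just beneath the cutoff never gets tested. Such a protein can become a leading hit with GTP present, even as many others vanish.

Remedy:
1. Reserve lysate for two complete passes with about 0.2 nM probe.
2. Leave competitor out of one, and add 100 µM unlabeled GTP to the other. This amount works but is not an established optimum.
3. Convert fraction bound to a Z-score, (well − plate mean) / plate standard deviation, separately for each plate and condition.
4. Accept wells exceeding 2.5 in either pass.

Interpretation: Hits that survive or emerge with GTP are candidate selective binders, though this does not show selectivity at cellular, millimolar GTP. Hits that are lost may also bind GTP.

Limits: PurR is the one target for which the gain is known. A quieter background is the likely cause, but run-to-run scatter has not been excluded.

Action: Purify candidates from both lists and measure their binding curves.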